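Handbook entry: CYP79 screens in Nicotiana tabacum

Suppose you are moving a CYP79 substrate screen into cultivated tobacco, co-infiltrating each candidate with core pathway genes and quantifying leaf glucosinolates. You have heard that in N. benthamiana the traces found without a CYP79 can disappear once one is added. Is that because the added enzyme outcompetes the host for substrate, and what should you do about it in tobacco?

In N. benthamiana, CYP79D2 makes the benzyl glucosinolate background of the aliphatic core pathway undetectable, and CYP79A2 does the same to the 2-methylpropyl glucosinolate background of the aromatic pathway. Those traces probably come from host oximes. Competition is one possible reason for their loss, as is the burden of extra Agrobacterium or another overexpressed protein. Whether N. tabacum behaves alike is not established, but keeping values unsubtracted costs nothing, so we do it here too.

1. Include a no-CYP79 control and an active CYP79 that does not use the amino acid of interest. The first shows the background alone, and the second shows what remains of it beside a working enzyme.

2. Hold downstream strains and doses constant, because yields depend on the accompanying pathway. Give any chain elongation genes their own treatment, since a product can drop out of sight in that larger mix.

3. Measure every product in both controls, with detection limits well below background. Otherwise you cannot tell a small dip from a disappearance.

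4. Test each candidate against the no-CYP79 control. A significant excess shows that adding the enzyme increases the product, because suppression cannot produce an excess.

5. Subtract only when the product is far above background or absent from that control. Elsewhere, subtraction can understate output by the whole background, which may be all that a minor activity yields.

6. For those other products, report max(0, M − B) to M, with M the candidate mean and B the no-CYP79 mean. The ends correspond to the background persisting fully and vanishing fully. The range excludes sampling error and assumes host production does not rise.

7. Record the pathway and the unsubtracted values beside both controls, so readers can judge each assignment.

8. Mark signals equal to background as unresolved, since either host or enzyme could account for them. If the substrate matters, first try measuring oxime formation in microsomes given only that amino acid.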